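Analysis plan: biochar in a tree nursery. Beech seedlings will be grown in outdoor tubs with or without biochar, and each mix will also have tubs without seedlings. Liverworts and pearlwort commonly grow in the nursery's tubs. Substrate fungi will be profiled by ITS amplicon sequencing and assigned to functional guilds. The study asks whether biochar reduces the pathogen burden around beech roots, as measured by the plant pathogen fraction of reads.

**Rationale.** The pathogen fraction pools fungi that attack any plant. A biochar effect could come mostly from one taxon with no connection to beech. An effect carried by one taxon is known for clipped grass in mossy pots. Whether it occurs in nursery tubs is not established, so the following checks will accompany the overall comparison.

**1. Composition.** We will tabulate the guild's most abundant variants by treatment. Individual genera will be tested with negative binomial models that account for sequencing depth, with false discovery rate correction.

**2. Refitting.** This is the central check. We will fit pathogen fraction and diversity against biochar, remove the dominant responding taxon from the guild, and fit the same models again. Both versions will be reported with effect sizes, confidence intervals and P values. An estimate that shrinks towards zero points to that taxon. An estimate that stays similar but loses significance will not be described as having disappeared.

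**3. Hosts.** We will verify the leading taxa's identifications and read their host records beyond the database label. Plausible beech pathogens, including generalists, will be separated from specialists on other plants, and the biochar effect will be estimated for the former. Abundance alone will never be grounds for discounting a taxon.

**4. Accompanying plants.** We will record other vegetation in every tub. Absence of a fungus from seedling-free tubs will not count as evidence that beech is its host, because seedlings can also change shade, moisture and the surrounding flora. Where a host is in doubt, we will first try examining beech, liverwort and pearlwort tissues separately for infection. Detecting DNA will not be treated as showing disease.

**Decision.** If the effect persists among plausible beech pathogens, we will go on to test mechanisms involving the seedlings. If it fades without one taxon, we will report it mostly as that taxon's response, and as relevant to the nursery if it is a known beech pathogen. If its host is uncertain or reportedly another plant, any conclusion about beech will await the search for infection.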